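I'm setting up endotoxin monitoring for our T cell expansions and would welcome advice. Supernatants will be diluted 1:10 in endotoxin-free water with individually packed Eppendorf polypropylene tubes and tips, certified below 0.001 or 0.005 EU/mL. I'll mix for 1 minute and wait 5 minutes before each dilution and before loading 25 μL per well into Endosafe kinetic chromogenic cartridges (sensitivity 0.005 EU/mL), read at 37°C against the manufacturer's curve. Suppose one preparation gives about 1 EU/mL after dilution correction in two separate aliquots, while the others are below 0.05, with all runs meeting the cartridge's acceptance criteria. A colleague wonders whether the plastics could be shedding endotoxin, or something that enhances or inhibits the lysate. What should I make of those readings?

On its face, one preparation contains endotoxin and the others have none detectable. The positive corresponds to 0.1 EU/mL in the well, twenty times the cartridge's detection limit.

For the plastics to explain that, they would have to contribute 20–100 times their certified limit, in both aliquots of that preparation and in none of the others. Your negatives passed through the same kinds of tubes and tips with the same contact times, so they already show that handling adds less than 0.005 EU/mL. Enhancement or inhibition is checked by the cartridge's spiked channels, which receive the same plastic-exposed sample. Passing requires 50–200% recovery, leaving room for about a twofold error, far short of a gap of at least twentyfold.

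The readings therefore hold. Report the others as below 0.05 EU/mL, compare the positive with your release limit, and trace the media, supplements and handling specific to that expansion. It really does contain about 1 EU/mL, and the assay plastics aren't the cause.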